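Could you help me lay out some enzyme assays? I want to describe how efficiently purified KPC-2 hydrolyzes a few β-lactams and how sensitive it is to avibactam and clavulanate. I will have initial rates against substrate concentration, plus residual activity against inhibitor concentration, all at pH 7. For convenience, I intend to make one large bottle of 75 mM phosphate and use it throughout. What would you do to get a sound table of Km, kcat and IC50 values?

Change the bottle first. Phosphate is a competitive inhibitor of KPC-2 at this pH, with an apparent Ki near 7 mM, and you would be working at about ten times that. It raises Km for cephalothin, ampicillin and imipenem, with no consistent change in kcat. It also makes both of your inhibitors look weaker. Your curves could fit beautifully and reveal none of this.

For the substrates, make 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. With cephalothin, this gives around five times the kcat/Km obtained in 50 mM phosphate, a gain that simply diluting phosphate only partly delivers. Keep the HEPES low, since going to 100 mM roughly triples the cephalothin Km.

Next, collect replicated saturation curves at several buffer concentrations from 10 to 100 mM. Adjust every mixture to the same pH and equalize ionic strength with NaCl. If Km or kcat drifts along the series, your constants depend on the mixture. Should you want to know whether the buffer competes with substrate, fit the series globally and compare competitive inhibition with the alternatives.

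Treat the inhibitors separately. Reduce the phosphate to 10 mM, where you can expect avibactam and clavulanate IC50 values about five to seven times lower than in your planned buffer. Then measure IC50 across a similar buffer series, keeping substrate, enzyme and preincubation time fixed. Whether moving to HEPES helps IC50 measurements has not been established.

Don't try to save work by correcting concentrated phosphate data with the Ki, which is only approximate. Any phosphate constants needed to match older work should be called apparent, and comparisons require the same buffer, concentration and salt.

Build your table from substrate constants in dilute HEPES with NaCl and IC50 values in dilute phosphate, stating the conditions beside each.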